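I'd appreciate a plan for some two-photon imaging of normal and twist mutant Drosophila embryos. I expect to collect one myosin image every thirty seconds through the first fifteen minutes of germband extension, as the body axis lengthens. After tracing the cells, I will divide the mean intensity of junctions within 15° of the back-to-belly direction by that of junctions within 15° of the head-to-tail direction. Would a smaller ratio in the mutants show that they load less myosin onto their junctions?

It would not show that by itself, because your two bins are fixed to the embryo's axes. If bright junctions tilt out of the back-to-belly bin, the ratio could fall while their myosin stays the same.

A related problem occurs in the early Drosophila germband when polarity is projected onto the head-to-tail axis. That score is A·cos(2δ), with A the amplitude and δ the misalignment, so 30° costs half the score. Alignment differences magnify the gap between normal and twist embryos, and no clear amplitude gap survives without projection, although normal amplitude briefly grows slightly faster. Results vary from lab to lab, and the effect is not established for ratios like yours. Test it using the outlines you will already have.

1. Keep the label and acquisition settings constant, and time each movie from the start of extension.
2. Remove pixels within 2 pixels of any point where junctions meet. Unstretch elongated cells in software, because shape can distort amplitude.
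3. Sample each cell's boundary intensity I at N equally spaced angles θ around its centre, measured from the head-to-tail axis. Calculate a = (2/N)ΣI·cos(2θ) and b = (2/N)ΣI·sin(2θ).
4. Calculate A = √(a² + b²) and δ = ½·atan2(b, a) for every cell. This is the essential step. Averaging a and b first would let differently oriented cells cancel.
5. Find the rate per minute by subtracting A two frames earlier from A two frames later and dividing by two.
6. Plot your ratio, the projected score a, amplitude, rate and absolute δ against time, treating each embryo as one replicate.

If the genotypes look more alike in amplitude and differ in absolute δ, report an alignment effect and give confidence intervals for amplitude. Recruitment can change as well, so if amplitude or rate differs, go on to measure myosin density on the back-to-belly junctions.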